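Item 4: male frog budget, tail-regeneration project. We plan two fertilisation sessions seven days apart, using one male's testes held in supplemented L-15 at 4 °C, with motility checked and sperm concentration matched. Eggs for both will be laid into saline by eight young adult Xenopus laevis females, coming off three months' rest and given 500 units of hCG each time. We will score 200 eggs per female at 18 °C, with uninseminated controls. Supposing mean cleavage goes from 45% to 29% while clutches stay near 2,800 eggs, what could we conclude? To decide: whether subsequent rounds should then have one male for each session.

Between the two sessions the testes age by a week, but the females change too. As written, the same eight are induced first after three months' rest and then again after only seven days. They may well lay a second time, yet those eggs could be less competent to fertilise or cleave. Clutches holding at 2,800 would show that they can still release eggs in quantity, without establishing their quality.

Your controls deal with other explanations. Matched concentration removes sperm dose, constant temperature removes a difference in incubation, and uninseminated eggs reveal activation that might be mistaken for fertilisation. Scoring 200 eggs per female makes counting noise small, although the replicates are the eight females. Motility argues against gross sperm deterioration, but moving sperm can still fertilise poorly, so storage remains a possible cause. Saline holding could reduce fertility too, though it would explain a decline only if handling differed between days.

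A fall from 45% to 29%, if consistent across females, would thus show that the second session performed worse. It could not tell you whether the testes or the rapid reinduction were responsible, because they change together. Budgeting a second male on that evidence could double the males killed while leaving cleavage just as poor.

One extra male, used once, would test the actual purchase you are considering. At the second session, split each female's eggs and fertilise the halves side by side with stored and fresh testes at matched concentration. Egg condition is then shared. The males may differ intrinsically, so a modest advantage would be weak evidence about storage.

For the minutes, I would record no standing increase yet and approve that split comparison. If fresh sperm consistently restores cleavage towards 45% while stored sperm stays near 29%, provisionally budget one male per session. If both give similarly low cleavage, keep one male per round and use separate, fully rested females for each session. If both do well, keep the single male.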